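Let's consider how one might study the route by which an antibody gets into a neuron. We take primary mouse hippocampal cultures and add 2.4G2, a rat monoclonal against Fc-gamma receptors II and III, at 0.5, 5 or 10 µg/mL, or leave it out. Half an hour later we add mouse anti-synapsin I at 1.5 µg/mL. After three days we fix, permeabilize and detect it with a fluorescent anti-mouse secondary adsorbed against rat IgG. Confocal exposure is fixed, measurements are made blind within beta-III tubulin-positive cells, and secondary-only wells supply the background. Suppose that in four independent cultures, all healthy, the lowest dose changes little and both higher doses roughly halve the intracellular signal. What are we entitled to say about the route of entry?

Your signal comes from antibody that leaves the medium, enters a neuron, survives there and is then recognised by the secondary, so I'd ask where along that path 2.4G2 could remove half of it.

In the medium and at the surface, the blocker could be acting simply as competing IgG. At 5 to 10 µg/mL, roughly 30 to 70 nM, it exceeds your mouse antibody by three- to sevenfold. That cannot saturate fluid-phase uptake and is too little to compete much at low-affinity IgG sites, whereas it is ample for high-affinity binding to its own targets. Its Fc portion can also engage neighbouring Fc-gamma receptors, so the exact subtype is less secure than the family. A rat IgG2b isotype control would tighten this point, though I'd expect little effect from it.

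Once inside, the antibody can be retained on synapsin, recycled or degraded, and three days of accumulation reflects all of these. The blocker would have to roughly halve retention, perhaps indirectly through Fc receptors on glia, to mimic reduced entry. Nothing in these healthy cultures suggests that, and blocked uptake is much the simpler explanation.

At detection, the rat antibody might be counted as mouse antibody, but your adsorbed secondary minimises this. Any residual cross-reaction would add signal at the higher doses, so it could not create the decrease. Measuring within tubulin-positive cells by confocal microscopy also largely excludes antibody held by glia.

You can reasonably say that a substantial part of neuronal anti-synapsin uptake, about half of the accumulated signal under these conditions, is sensitive to Fc-gamma II/III blockade, supporting entry mediated by those receptors. The similar effects at 5 and 10 µg/mL suggest a plateau, but the remainder could reflect another route or incomplete blockade over three days. The experiment does not distinguish receptor II from III, or show how antibody reaches the cytosol.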